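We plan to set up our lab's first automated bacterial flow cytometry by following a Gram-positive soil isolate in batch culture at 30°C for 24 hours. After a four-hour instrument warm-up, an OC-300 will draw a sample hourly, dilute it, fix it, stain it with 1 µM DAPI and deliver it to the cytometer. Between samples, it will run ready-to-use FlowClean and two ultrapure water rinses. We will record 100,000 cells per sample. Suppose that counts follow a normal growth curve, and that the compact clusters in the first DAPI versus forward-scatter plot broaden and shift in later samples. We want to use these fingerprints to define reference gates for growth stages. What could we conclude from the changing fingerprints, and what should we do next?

The tempting reading is that the fingerprints track physiology. Chromosome number, cell size, chaining and sometimes sporulation change during batch growth, and all can move DAPI and scatter signals. However, culture age rises together with the number of cycles the instrument has run, so any cumulative preparation fault could look like a growth stage.

Some alternatives are easily set aside. Four hours of warm-up makes start-up drift unlikely, and 100,000 cells per sample makes sampling noise negligible for the main clusters. A normal growth curve argues against gross dilution errors or severe blockage. It does not validate staining, though, because a poorly stained cell can still be counted.

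The cleaning cycle is harder to dismiss. It should limit cell carryover, but nothing stated shows that two water rinses remove all the FlowClean from the path used for fixation and staining. Residual cleaner could alter permeability, scatter or dye binding while sparing counts. A compact first plot offers no reassurance, since that sample has been preceded by the fewest cleaning cycles. Reagent aging or dye retention in the tubing could also produce a trend. These are risks rather than demonstrated faults, and beads would miss most of them because their fluorescence does not depend on staining.

Rising cell density could also reduce the DAPI available per cell at 1 µM, unless dilution keeps the stained concentration roughly constant.

The supportable conclusion is therefore that the culture grew and its measured fingerprint changed, with the cause unresolved. Reference gates should wait. The next step is to run aliquots of one stable, fixed batch hourly through the full 24-hour preparation and cleaning sequence, at constant cell density. Manually stained aliquots, measured at the start and end without passing through the OC-300, would show whether the reference itself had changed.

Drift confined to the automated samples would implicate the preparation, with cleaner residue the first suspect. Stable clusters would justify defining gates from a repeat culture stained at matched cell densities. Some real biological change is very likely, but confidence that these particular shifts represent it should remain low until that control passes.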